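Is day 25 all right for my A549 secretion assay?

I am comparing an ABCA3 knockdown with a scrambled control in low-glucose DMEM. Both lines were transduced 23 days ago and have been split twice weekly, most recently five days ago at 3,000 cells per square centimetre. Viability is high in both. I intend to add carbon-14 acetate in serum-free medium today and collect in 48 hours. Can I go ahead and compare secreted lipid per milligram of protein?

Yes, go ahead. A day 25 harvest is a problem when A549 cells have spent that whole time in one dish, becoming crowded, losing surfactant output and starting to die. That clock runs from plating. Yours have been passaged throughout and will have been in their current dishes for seven days at collection, which is about when secretion is best. Label today, multiply the medium's lipid counts per millilitre by its volume, divide by cell protein, and compare knockdown with control as you intended.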